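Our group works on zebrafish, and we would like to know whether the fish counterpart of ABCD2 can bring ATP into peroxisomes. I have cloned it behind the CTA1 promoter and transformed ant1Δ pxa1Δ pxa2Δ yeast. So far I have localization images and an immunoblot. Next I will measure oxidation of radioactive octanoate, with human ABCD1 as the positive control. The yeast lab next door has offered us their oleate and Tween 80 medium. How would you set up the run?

Most people would induce peroxisomes in that medium, but it could hide the activity you want. Oleate becomes oleoyl-CoA, which apparently competes with ATP at human ABCD2. ABCD1 prefers longer chains, so your control could work while the fish protein gives a false negative.

Use ethanol without added fatty acids, which leaves ample oxidation capacity for the assay. After at least 24 hours in selective 0.5% glucose, grow the strains overnight at 28°C in 2% ethanol medium. Leave out the Tween 80 too, since it is an oleate ester.

Incubate washed cells at an OD600 of 0.1 with 10 µM [1-¹⁴C]octanoate in saline containing 50 mM MES at pH 6. After one hour in sealed vials at 28°C, add perchloric acid and collect CO₂ in NaOH overnight. Divide labelled CO₂ plus acid-soluble products by time and cell number, and compare with ethanol-grown empty vector.

Competition is an inference even for the human protein, so check whether adding oleate reduces your gain. Confirm positives with a peroxisomal ATP sensor, because oxidation also requires CoA.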